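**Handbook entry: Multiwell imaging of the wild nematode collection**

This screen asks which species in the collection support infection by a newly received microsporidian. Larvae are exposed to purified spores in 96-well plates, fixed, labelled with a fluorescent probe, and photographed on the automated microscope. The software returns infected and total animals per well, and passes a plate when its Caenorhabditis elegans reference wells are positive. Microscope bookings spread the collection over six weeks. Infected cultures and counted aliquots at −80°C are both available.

1. **Schedule a purification for every exposure day, and use those spores unfrozen.** This step matters most. Freezer storage can remove infectivity for a barely susceptible species while the reference wells still light up. The software would then pass a plate containing false negatives, and no camera can detect an infection that never began.

2. **Keep infected cultures running, and synchronize larvae for each date.** Purify, filter, count, and dispense within the day. Filtering keeps source worms and eggs out of the wells. Hold spores only briefly on ice, since no storage period is known to be safe.

3. **Give all species in a session equal doses from one preparation.** Repeat the reference and spore-free wells each session, because preparations differ. Aim for three rounds per species, each newly purified.

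4. **Load at least two strains per species, and add higher-dose wells.** A single strain or dose may miss a poor host.

5. **Fix one plate after about 72 hours at 23°C and a duplicate at 120 hours.** Inspect the images for meronts and spores. The duplicate lets you recheck negatives for slow infections.

6. **Save spore age and storage history with the counts.** Positives from thawed aliquots stand, but their negatives must be rerun with fresh spores.

7. **Word the results carefully.** Label species infected only by fresh spores as weakly susceptible, and zeros as no infection detected under the stated conditions. For n animals with none infected, the 95% upper bound is about 3/n, which applies only to that inoculum.

8. **Test frozen stock before relying on it.** Support for the storage effect is limited, and its rate, its cause, and the value of extra spores are unknown. Run one preparation fresh and after six weeks, matching doses and strains. Include the poorest host that fresh spores infect, and keep it as the sensitivity control.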